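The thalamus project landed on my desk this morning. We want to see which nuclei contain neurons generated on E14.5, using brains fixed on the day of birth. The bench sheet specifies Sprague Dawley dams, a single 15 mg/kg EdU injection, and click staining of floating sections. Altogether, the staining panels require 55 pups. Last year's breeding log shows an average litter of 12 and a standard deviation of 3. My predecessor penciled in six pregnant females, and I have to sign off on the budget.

I should keep the six dams and budget from the breeding log as planned. The log would be a doubtful guide if we were giving more than about 25 mg/kg, such as the 50 mg/kg often carried over from BrdU work. EdU can damage cells over later divisions, so even one such injection can leave fewer pups at term. My response then would be to cut the dose before enlarging the order.

Our sheet says 15 mg/kg, once. That lies within the 10 to 25 mg/kg range, where neurons label clearly and litter size changes little. I have no reason to alter the dose or discount the average.

That leaves normal variation between litters. For about 95% assurance, I need the smallest n for which 12n − 1.645 × 3 × √n reaches 55. Five dams give about 49 and six give about 60, so my predecessor was right. I will approve six confirmed pregnancies and enter the births in the log as we always do.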